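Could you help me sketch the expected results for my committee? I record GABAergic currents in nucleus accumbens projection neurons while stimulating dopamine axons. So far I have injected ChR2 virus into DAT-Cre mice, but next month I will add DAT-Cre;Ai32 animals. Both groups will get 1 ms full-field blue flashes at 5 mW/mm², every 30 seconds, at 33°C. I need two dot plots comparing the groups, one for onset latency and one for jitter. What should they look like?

The usual sketch makes Ai32 responses both later and noisier, but a delay repeated on every sweep leaves the spread unchanged: SD(L + c) = SD(L). Your strong flash should fire even weakly expressing axons reliably, just later.

Draw the Ai32 latencies higher, sizing the shift from pilot recordings. Draw jitter equally low in both groups, with overlapping points. Then compare each cell's mean and standard deviation of single-sweep latencies separately. The evidence is modest, so small jitter differences remain possible, and you should not assume this pattern under near-threshold light.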